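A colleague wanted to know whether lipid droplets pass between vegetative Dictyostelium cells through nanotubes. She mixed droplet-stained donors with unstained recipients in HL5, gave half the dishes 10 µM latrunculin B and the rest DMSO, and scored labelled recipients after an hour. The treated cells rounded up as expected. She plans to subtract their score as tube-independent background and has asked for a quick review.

Repeat the background dishes with 50 µM cytochalasin D. In Dictyostelium, 10 µM latrunculin B makes nanotubes roughly 25 times more common, possibly with support from microtubules. Rounded cells can still be connected, so her subtraction could hide real transfer or give a negative answer.

She should prepare vehicle, cytochalasin D, latrunculin B and both drugs together, all with equal DMSO. After 20–60 minutes at 22 °C, she should take live z-stacks with the drugs still present and count thin connections lying at least partly above the glass. Untreated cells have very few, so the latrunculin dish shows that she can see tubes, and the combination shows whether cytochalasin suppresses them. Both cytochalasin dishes should have essentially none.

If they do, she can subtract the cytochalasin score from the vehicle score and call the result cytochalasin-sensitive transfer, since the drug can also hinder engulfment and movement. The evidence for this control is limited and concerns tube counts, so she should also film droplets crossing a tube before claiming that route.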